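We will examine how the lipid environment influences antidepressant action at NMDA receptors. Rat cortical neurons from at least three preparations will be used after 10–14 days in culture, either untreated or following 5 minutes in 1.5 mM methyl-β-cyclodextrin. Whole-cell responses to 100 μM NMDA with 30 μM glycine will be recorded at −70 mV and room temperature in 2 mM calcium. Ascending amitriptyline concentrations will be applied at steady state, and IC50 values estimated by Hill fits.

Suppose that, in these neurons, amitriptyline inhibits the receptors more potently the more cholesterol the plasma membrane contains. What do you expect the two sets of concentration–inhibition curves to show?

If these curves misled me despite good recordings, I would look first at the cyclodextrin step. It could damage neurons or extract other lipids, changing potency for reasons unrelated to cholesterol. However, 1.5 mM for five minutes is mild, and cholesterol is its preferred target. Damage large enough to reverse a potency shift should show up as leak and unstable responses, so I think this unlikely.

A less visible problem is leftover cyclodextrin binding amitriptyline and lowering its free concentration. That would matter during co-application, but ordinary perfusion after a pretreatment should leave very little.

Depletion can also reduce NMDA currents and deepen desensitization. Normalizing each cell to its own steady-state response handles the smaller amplitude, while altered gating may be part of how cholesterol influences potency.

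Given your premise, I expect both sets to show concentration-dependent inhibition, with the cyclodextrin curve shifted to the right and a higher IC50 than in untreated neurons. Intermediate amitriptyline concentrations will inhibit a smaller fraction of the current after depletion, and both curves should approach nearly complete block at high concentrations. The premise doesn't fix the size of the shift or any change in Hill slope.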